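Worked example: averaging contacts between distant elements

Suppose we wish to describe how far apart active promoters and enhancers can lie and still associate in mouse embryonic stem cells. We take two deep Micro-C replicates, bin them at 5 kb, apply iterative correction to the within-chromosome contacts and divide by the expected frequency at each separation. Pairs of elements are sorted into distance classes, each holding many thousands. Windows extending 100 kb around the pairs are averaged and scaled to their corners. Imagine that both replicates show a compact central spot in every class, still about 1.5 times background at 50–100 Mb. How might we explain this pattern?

Let's put rough numbers on the background. With a billion within-chromosome contacts, a few percent at 50–100 Mb would spread over about two billion pixels, giving around 0.01 reads each. One read then looks like hundredfold enrichment. But across 100,000 pairs we collect about 1,000 background reads per position, against 1,500 centrally, with counting noise near 3%. The expected value also changes by under 1% across a window, so dividing by it cannot create a spot.

Could balancing do it? It assigns one weight to each bin, so we would need about 22% overcorrection at both anchors to obtain 1.5. That would also draw stripes of 1.22 along the central row and column, whereas we see a compact spot. Broad compartment preference likewise raises the corners along with the centre and largely cancels.

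Now we can compare mechanisms. Cohesin extruding at roughly 1 kb per second for 10–30 minutes covers about 1–2 Mb at best. Spanning 50–100 Mb would take around 14–28 hours, far beyond its residence time and about a whole stem cell cycle or more. Folding, however, already places these loci within a territory a few micrometres wide, where some will be close enough to meet by local motion.

We therefore read this as real preferential association across nearly whole chromosomes, most plausibly because affinity between active regions, or shared protein clusters, prolongs chance encounters. Contacts remain rare, at 1.5 times a tiny background. We would expect the spot to survive acute cohesin depletion, although these maps alone cannot identify the molecules responsible.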